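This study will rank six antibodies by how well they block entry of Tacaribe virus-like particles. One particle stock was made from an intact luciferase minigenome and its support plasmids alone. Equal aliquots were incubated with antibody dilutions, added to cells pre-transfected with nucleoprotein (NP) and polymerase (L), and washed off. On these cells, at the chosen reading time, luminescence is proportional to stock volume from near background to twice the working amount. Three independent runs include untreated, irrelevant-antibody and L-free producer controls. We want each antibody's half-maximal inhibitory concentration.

The particles come from a single stock made without a defective genome, and the supplemented cells respond in proportion to input throughout the working range. Helper plasmids become a concern when an assay asks whether a defective genome's interference carries into targets. Extra NP and L may then relieve competition, or amplify unequal inputs to a similar plateau, and untransfected targets should be the primary readout. Here the antibodies act before replication, no competing genome has been added, and the volume series shows that reduced entry will give reduced light. We will therefore analyse the helper-transfected wells as usual.

1. We will subtract the mean signal of the L-free producer control from every well on the same plate. This removes background that does not depend on functional particles.
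2. We will divide each corrected reading by the corrected mean of that plate's untreated wells to obtain the fraction of activity remaining.
3. We will average technical replicates within each run, keeping independent runs as the units of replication.
4. We will inspect the irrelevant-antibody series. A concentration-dependent decline there would suggest a nonspecific effect, which must be resolved before interpreting the affected concentrations.
5. We will fit a four-parameter logistic curve against log concentration for each antibody in each run, and examine the residuals and plateaus.
6. We will read off the concentration at which the remaining fraction is 0.5. If a curve never reaches that level, we will report the value as greater than the highest concentration tested.
7. We will summarise each antibody by the geometric mean across runs, with a 95% confidence interval calculated on the log scale.

Antibodies will be ranked from lowest to highest inhibitory concentration, with close rankings described as uncertain. The existing plates answer the question, and no additional target condition is needed.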